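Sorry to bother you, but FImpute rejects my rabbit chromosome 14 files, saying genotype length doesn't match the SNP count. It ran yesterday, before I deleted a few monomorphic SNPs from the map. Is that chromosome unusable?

Your chromosome is almost certainly fine. FImpute stores each animal's genotypes as one string, with one character per SNP, so the map now lists fewer SNPs than the strings contain.

The easiest fix is to restore yesterday's map and rerun. Monomorphic SNPs do no harm to the imputation, and you can filter them out afterwards. If you have no copy, export both files again from your source data.

If you want those SNPs gone first, remove them at the source, for example with --exclude in PLINK, and rebuild the map and genotype files together. The map's chip column gives each SNP's position in the string, so it must run from 1 to the new total without gaps. With more than one chip, renumber each column separately, keeping 0 for SNPs absent from that chip. Don't trim the ends of the strings to fit, because that could run without complaint while assigning genotypes to the wrong SNPs.

Before rerunning, try awk 'NR>1 {print $2, length($3)}' genotypes.txt | sort | uniq -c with your own filename. You should see one length per chip, equal to the number of nonzero entries in that chip's map column. If those agree and the error persists, check whether your editor removed the header or left blank lines in the map.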